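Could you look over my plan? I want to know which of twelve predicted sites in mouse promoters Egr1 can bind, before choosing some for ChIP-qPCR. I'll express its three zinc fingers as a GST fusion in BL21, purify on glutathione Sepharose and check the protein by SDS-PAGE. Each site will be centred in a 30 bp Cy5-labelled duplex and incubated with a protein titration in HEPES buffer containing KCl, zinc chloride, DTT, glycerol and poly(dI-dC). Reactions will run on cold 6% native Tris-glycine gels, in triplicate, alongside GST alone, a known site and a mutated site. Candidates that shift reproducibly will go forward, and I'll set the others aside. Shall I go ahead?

Since sites that fail to shift will be dropped, I am most concerned with anything that could hide real binding. Zinc fingers need bound zinc and reduced cysteines, and your buffer supplies zinc and DTT. The Tris-glycine gel avoids the EDTA that could strip the metal during a run. SDS-PAGE cannot establish folding, but the known site tests activity and would also expose excessive competition from poly(dI-dC).

Next I wonder whether synthetic duplexes fairly represent the promoters. Egr1 sites often contain CpGs, which may be methylated in cells and will be unmethylated here. That would matter for many factors, but the Egr1 fingers bind their site with similar affinity whether or not those CpGs are methylated. Nucleosomes and competing proteins are also absent, but occupancy in cells is what the ChIP-qPCR will address.

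The protein differs from native Egr1 too. However, the three fingers carry its sequence recognition, and a centred 9 bp site leaves about ten base pairs on either side, enough to keep an end label and frayed ends away. GST can dimerize and inflate apparent affinity, but short probes with one site offer little scope for that, and you are asking whether binding occurs rather than measuring precise constants. GST alone and the mutated site should reveal binding due to the tag or general stickiness.

Finally, a weak complex could dissociate in the gel even while the strong control survives. Cold running and a protein titration reduce that risk, and a site too weak to shift anywhere in the titration is a reasonable one to give lower priority when choosing ChIP targets.

I would go ahead as planned. I am fairly confident that the risk of a misleading shortlist is low, and that reproducible shifts will identify sites Egr1 can bind directly.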